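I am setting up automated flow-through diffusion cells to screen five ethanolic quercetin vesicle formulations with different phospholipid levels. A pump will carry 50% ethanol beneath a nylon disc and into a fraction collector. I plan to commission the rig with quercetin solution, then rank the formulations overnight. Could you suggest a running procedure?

Each fraction contains only drug that has both left the formulation and crossed the disc, so your curves describe the two together. Pumping the receptor does not remove that second step.

In Franz cells, quercetin solution passes nylon and PTFE at similar rates, yet a lipid-rich formulation drops to about a third of its PTFE rate on nylon and goes from fastest to slowest. The size of the effect under flow is not established, but commissioning with solution alone cannot clear your discs.

Fit hydrophobic 0.2 µm PTFE, presoaked for an hour in 1:1 ethanol and water by volume. With these vesicles and this medium, it holds back less drug and shortens lags. Since your rig is new, run all five formulations and the solution in replicate alongside fully wetted 0.2 µm nylon at the same flow. Compare rate, lag and drug left in the discs, watching the richest formulation most closely.

Rank on PTFE once it shows low retention, lags no longer than nylon's and lipid-free fractions. Otherwise, try a third material.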